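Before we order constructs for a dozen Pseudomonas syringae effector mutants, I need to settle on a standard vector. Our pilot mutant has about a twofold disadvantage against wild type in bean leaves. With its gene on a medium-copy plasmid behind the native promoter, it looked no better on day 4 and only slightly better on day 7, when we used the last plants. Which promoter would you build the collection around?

Most people would reach for a stronger promoter, but constitutive expression may not rescue, and strong expression can handicap even wild type. Your pilot also ended too soon to reject the present design. Native-promoter plasmids can give little or no rescue for a week, yet apparently complete rescue by two weeks.

Hold the order and repeat with enough plants for days 4, 7 and 14. Confirm that day 14 lies well into the wild-type plateau, and fix it as the deciding harvest. Run mutant, complemented and empty-vector strains separately against wild type at 1:1, in triplicate on three occasions. Measure plasmid retention as you go.

Calculate CI = (test/wild type recovered) ÷ (test/wild type inoculated), and compare log values with confidence intervals. If the mutant is still behind and the complemented strain significantly beats it, keep the native promoter. Otherwise, test whether the construct burdens wild type in leaves and rich medium, and consider a single chromosomal copy.

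The delay is documented for very few effectors, so check the timing for each new mutant.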